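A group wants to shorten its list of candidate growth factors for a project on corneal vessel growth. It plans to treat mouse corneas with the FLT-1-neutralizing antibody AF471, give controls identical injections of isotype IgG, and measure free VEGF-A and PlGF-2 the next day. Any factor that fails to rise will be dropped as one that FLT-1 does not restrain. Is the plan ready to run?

Injection injury could itself alter growth factor levels, but the identically injected controls account for that. The weaker point is the rule that eliminates a candidate for failing to appear. Such a rule assumes that the treatment can bring every candidate into view, and it discards any that the treatment cannot shift, however plentiful.

PlGF-2 could be lost this way. For unknown reasons, AF471 removes mouse VEGF-A from plate-bound FLT-1 with no detectable removal of PlGF-2, and the cornea may behave similarly.

The plan therefore needs a preliminary step, because neither neutralizing activity nor overlapping binding sites guarantees that both ligands come off. Load immobilized FLT-1 with each ligand first (2 ng/ml, two hours). Then incubate for about six hours with titrated AF471 or isotype IgG, holding ligand constant, and compare the amounts retained after washing. A factor that is not displaced stays on the list until its complexes have been measured directly or the receptor has been depleted.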